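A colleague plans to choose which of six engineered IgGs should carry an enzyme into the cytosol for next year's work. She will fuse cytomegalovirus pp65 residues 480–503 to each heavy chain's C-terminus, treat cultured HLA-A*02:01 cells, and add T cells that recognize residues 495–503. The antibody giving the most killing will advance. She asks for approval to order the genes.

Change all six inserts to pp65 480–516 before ordering. The planned fusion has a native upstream flank and stops at the epitope's last residue, and it loads surface MHC-I without entering cells. An antibody unable to escape endosomes can therefore trigger killing, and you could spend a year on the wrong carrier. The 13 extra native residues block outside loading, making display depend on cytosolic delivery and processing. Include them all, since fewer than about seven give no display. Choose the enzyme's carrier from the killing obtained with the extended fusions.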